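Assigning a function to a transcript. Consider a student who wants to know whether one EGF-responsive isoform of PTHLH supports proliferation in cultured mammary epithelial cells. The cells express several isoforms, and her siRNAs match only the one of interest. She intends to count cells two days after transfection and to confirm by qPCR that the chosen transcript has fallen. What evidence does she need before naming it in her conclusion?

She needs a measurement of every expressed isoform after each siRNA. In these cells, unmatched isoforms can reproducibly rise or fall, usually by less than the target does, so one assay can misrepresent their balance. She should assay them all, plus a shared region, using at least two separate siRNAs with mock and non-targeting controls, at the dose and time used for counting. Siblings within control variation support selective mRNA knockdown, while an equal fall means whole-gene knockdown. If they rise or fall more modestly, she should report a skewed ratio and keep them as candidate causes of any growth change.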